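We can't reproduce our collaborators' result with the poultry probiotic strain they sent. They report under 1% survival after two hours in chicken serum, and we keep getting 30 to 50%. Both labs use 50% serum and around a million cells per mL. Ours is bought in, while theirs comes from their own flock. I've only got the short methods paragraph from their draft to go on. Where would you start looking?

I'd start with the serum. Commercial chicken serum is usually processed for cell culture and often has little complement activity left, even when it isn't sold as heat-inactivated. Their flock may also have antibodies that boost killing, especially if the birds have received the probiotic.

Check your product sheet, then ask for some of their serum on dry ice. Test both sera side by side on one culture, each untreated and heated at 56°C for 30 minutes, with a buffer control and a serum-sensitive strain such as E. coli K-12. Plate at zero, one and two hours. If your serum barely kills K-12, its complement is weak. Switch to fresh or complement-preserved serum, stored in single-use aliquots at minus 80°C and thawed on ice. If both kill K-12 but only theirs kills the probiotic, suspect antibodies or a smaller difference in complement activity, and compare serum from unexposed birds. Killing that persists after heating points to something other than complement, including antibiotic residues.

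If their serum also gives 30 to 50% in your hands, look next at the culture. Stationary-phase cells often survive much better than log-phase cells, and the medium affects capsule production. Some E. coli strains survive serum far better after growth in glucose minimal medium than in LB, so if yours is E. coli or a relative and your media differ, grow it in both labs' media to the same phase and test in one serum. Then check the diluent, since complement needs calcium and magnesium and is inhibited by EDTA or citrate. Ask for their bench protocol, including growth medium, harvest OD, washes, temperature (37 or 41°C) and how they calculate survival. Dividing by a control that grew for two hours gives a much lower figure than dividing by time zero, so their raw counts are worth requesting today.

If the gap remains, restart from the original stock and have them test your culture to rule out a mix-up or variant. It also matters whether the strain is a Lactobacillus, Bacillus or another Gram-positive, because these generally resist complement lysis. In that case, look first at other serum antimicrobials or at agglutination, which lowers colony counts without killing and is easy to see under a microscope.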